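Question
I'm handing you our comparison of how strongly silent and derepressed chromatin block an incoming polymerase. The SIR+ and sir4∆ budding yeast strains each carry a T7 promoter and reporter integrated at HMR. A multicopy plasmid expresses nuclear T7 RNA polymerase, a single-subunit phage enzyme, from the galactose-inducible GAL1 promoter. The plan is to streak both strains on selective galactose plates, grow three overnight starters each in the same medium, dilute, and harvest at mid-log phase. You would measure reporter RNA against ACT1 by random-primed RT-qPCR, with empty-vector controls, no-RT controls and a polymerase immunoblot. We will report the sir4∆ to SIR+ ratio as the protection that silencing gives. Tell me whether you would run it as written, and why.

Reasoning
The ratio measures protection only if both strains hold comparable polymerase and the reporter still reflects how readily it gets in. Several possible objections fall away quickly. T7 transcripts may lack normal tails, but random priming handles that. Host transcription at derepressed HMR will show in the empty-vector controls, and genomic DNA in the no-RT controls.

The timing is harder to dismiss. Two or three days on galactose plates, an overnight starter and regrowth add up to about 30 generations of strong expression from a multicopy plasmid. If that burdens the cells, those with fewer copies or weaker expression will win. A 10% advantage per generation compounds to roughly seventeenfold. Your immunoblot would catch a large difference between strains, but equal bands would not tell you what prolonged exposure had done to the locus.

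That is where I see the larger risk. T7 polymerase is known to be fast, on the order of 100 bases per second or more on naked DNA, so an open promoter could approach its maximum output while the silent one keeps responding to additional enzyme. Meanwhile, every replication briefly disturbs silent chromatin, and each successful passage could displace nucleosomes and Sir proteins, helping the next polymerase enter. Even a 3% chance of lasting opening per generation would affect about 60% of lineages by harvest. That rate is only illustrative, but if just a tenth of SIR+ cells were fully open, a true hundredfold protection would read as about ninefold. All your controls could look fine, and the three starters would agree because they share the same history.

So I would not run it as written. I cannot be sure that silencing erodes, but I am fairly confident this design could not distinguish erosion from weak protection. Streak on selective glucose, grow the starters and cultures in raffinose, and add galactose only at mid-log phase. Sample at zero, 30, 60, 120 and 240 minutes with your existing controls, and report the background-corrected ratio from the earliest interval where reporter RNA is rising and polymerase levels match.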